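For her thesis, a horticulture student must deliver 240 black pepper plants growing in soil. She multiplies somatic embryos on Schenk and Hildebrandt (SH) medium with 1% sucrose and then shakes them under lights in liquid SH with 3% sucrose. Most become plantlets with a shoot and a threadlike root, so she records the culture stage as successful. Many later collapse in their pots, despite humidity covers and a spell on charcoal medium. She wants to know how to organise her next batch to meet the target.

Question 1: Which change will help her most, and why?

Answer: She should switch the conversion sugar entirely to glucose. On 3% sucrose, pepper embryos go on proliferating and yield glassier plantlets with feeble taproots. They pass as rooted, yet only about half are likely to establish, and charcoal does not make up the deficit. On 3% glucose, taproots grow thick and branched, and losses after direct potting are usually slight. Fructose gives thin roots, mixing it with glucose roots worse than glucose alone, and maltose and sorbitol give unhealthy plantlets.

Question 2: What is the complete procedure?

Answer: Multiplication stays in the dark on hormone-free SH with 10 g/L sucrose, as 3% glucose would hold it back. For conversion, she prepares full-strength liquid SH with 30 g/L glucose and no hormones, sets the pH to 5.8, and autoclaves it for 15 minutes at 121°C. She puts about 50 mg of torpedo to cotyledonary embryos into 50 mL per 250 mL flask and shakes them near 25°C with 16 hours of light daily. The medium is changed on day 15.

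At about day 30, green plantlets with thick taproots go straight into a 1:1 mix of sand and potting soil. Only weakly rooted ones go onto solid Woody Plant Medium with 2% sucrose and 0.1% activated charcoal. Pots spend 15 days under moistened clear bags at the same temperature and day length, with room humidity near 70%.

Question 3: How does she confirm the choice and size the batch?

Answer: Support comes from a single laboratory using controlled rooms, so her variety or greenhouse may do less well. She should carry at least three flasks of each sugar through hardening, grading taproot thickness, branching and glassiness. For each sugar, she multiplies the fraction converted by the fraction surviving. She then adopts the higher-yielding route and divides 240 by its yield to get the number of embryos to start.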